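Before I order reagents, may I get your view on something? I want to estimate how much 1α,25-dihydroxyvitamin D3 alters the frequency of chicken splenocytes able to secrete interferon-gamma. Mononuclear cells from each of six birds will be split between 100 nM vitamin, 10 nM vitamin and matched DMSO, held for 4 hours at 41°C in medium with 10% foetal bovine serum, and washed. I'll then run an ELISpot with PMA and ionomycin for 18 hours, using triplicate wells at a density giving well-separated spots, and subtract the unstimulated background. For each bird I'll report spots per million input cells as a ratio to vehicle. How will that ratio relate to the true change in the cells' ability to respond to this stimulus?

My first reading is that the ratio should track the change directly. Each separate spot represents roughly one secreting cell, and each bird supplies its own reference, so differences in starting responsiveness largely cancel. A constant detection efficiency would cancel too.

What could break that correspondence? Crowded wells would merge spots preferentially in the stronger condition and pull the ratio towards one, but you've chosen a density that avoids this. DMSO is matched, and spontaneous secretion is subtracted. Unequal cell recovery after washing would matter only if it carried through to seeding, and the usual viable count before plating takes care of that.

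The possibility I'd think about longest is that PMA and ionomycin bypass the antigen receptor and drive cells hard, so they could miss an effect on early receptor signalling. That would matter if you wanted to predict responses to antigen. You're asking about the ability to respond to this very stimulus, however, so it introduces no bias into your estimate.

The straightforward reading holds. Within sampling error, your ratio estimates the relative frequency of cells able to secrete detectable interferon-gamma under these conditions, so 0.7 would mean about 30% fewer responders. Average the triplicates, analyse the log ratios with the six birds as your replicates, and report a geometric mean and confidence interval for each dose. I'd go ahead and order.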